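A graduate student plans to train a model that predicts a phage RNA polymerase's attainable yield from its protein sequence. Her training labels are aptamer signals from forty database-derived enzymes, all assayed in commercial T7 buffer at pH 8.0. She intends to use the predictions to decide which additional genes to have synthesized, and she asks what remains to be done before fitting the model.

1. Why might her labels mislead the model?

They describe performance at pH 8.0. Enzymes with optima near 6.5 could be undervalued roughly two- to sixfold, teaching the model to reject good producers.

2. Would adding pH 7.0 repair them?

It might not, because most of the rise can occur between 7.0 and 6.5.

3. What should she do before training?

She should reassay everything at 6.5 and 7.5, read fluorescence at one neutral pH, and relabel using each enzyme's best result relative to T7's best. Nobody knows how many will shift.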